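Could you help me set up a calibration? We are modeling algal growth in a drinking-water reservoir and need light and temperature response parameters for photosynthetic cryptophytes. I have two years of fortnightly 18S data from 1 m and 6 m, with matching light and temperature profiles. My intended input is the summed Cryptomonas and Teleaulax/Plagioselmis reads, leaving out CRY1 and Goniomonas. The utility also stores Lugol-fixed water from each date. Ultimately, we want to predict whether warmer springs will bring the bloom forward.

Change the input before fitting anything. Cryptophytes without plastids apparently fall within the genera you kept, so your model could mistake heterotroph growth for photosynthesis in cold, dim water.

1. Put the stored samples in settling chambers, then count and size the cryptophytes that have chloroplasts.
2. Calculate biovolume as concentration times mean cell volume, summed across taxa.
3. Calibrate against that biovolume at each depth, then run your warming scenarios.

Evidence for this problem is still sparse. Overlay reads on the counts to see whether they diverge in your reservoir, especially before the bloom.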